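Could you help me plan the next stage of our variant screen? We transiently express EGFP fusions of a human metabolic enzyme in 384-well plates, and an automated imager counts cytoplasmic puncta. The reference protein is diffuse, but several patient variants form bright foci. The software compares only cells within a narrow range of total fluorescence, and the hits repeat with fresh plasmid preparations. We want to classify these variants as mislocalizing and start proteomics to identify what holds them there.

Run one more plate before paying for proteomics. A variant might concentrate mildly at some site, where EGFP's weak tendency to bind itself could turn that into a focus. The reference could stay diffuse with the very same tag. Your fluorescence gate equalizes whole-cell amounts only, and fresh preparations encode the same fusions.

Move the reference and every hit into a vector with an unrelated monomeric label, such as mScarlet, and an identical promoter, linker and orientation. Check that the relabeled reference still has enzyme activity. Plate the green and red sets together at similar expression, checked with an antibody to the enzyme, since brightness is not comparable between colors. Score the fraction of background-subtracted signal in puncta, and compare each variant with its same-color reference across independent transfections.

Send forward variants that form excess foci with both labels. Flag those that do so only with EGFP as likely artifacts. Because the red fusion could be the misleading one, decide those cases by immunostaining an untagged or epitope-tagged version, preferably at native levels.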